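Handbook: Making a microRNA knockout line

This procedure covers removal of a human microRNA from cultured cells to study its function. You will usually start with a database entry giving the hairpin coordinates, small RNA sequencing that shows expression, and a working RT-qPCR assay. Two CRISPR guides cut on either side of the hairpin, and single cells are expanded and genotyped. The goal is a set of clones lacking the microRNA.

1. Before ordering guides, search a telomere-to-telomere assembly with the mature sequence, since hairpin flanks can hide other sources. Older assemblies omit most ribosomal DNA (rDNA). Both miR-1275 and miR-4466, annotated on chromosome 6, also match transcribed rDNA, which a hairpin deletion leaves intact.
2. Realign raw reads with multimappers retained and rDNA filters off, because defaults can discard the evidence. Quantify against one complete rDNA unit, the annotated locus and housekeeping controls.
3. Compare candidates using strand-specific PRO-cap starts and PRO-seq 3′ ends. Reads extending beyond the shared sequence distinguish loci. Within the transcribed spacer, ribosomal transcription swamps these signals, so use NET-seq with α-amanitin and rRNA depletion.
4. Treat matches as candidates, because neither transcription nor copy number establishes mature output.
5. Measure the mature RNA in sequence-confirmed clones and parental cells, with a target-free synthetic RNA pool as the blank. This is the deciding test, as genotyping shows only DNA loss. Evidence for rDNA origin is mixed, and deletion may remove the whole signal, so check every cell line.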